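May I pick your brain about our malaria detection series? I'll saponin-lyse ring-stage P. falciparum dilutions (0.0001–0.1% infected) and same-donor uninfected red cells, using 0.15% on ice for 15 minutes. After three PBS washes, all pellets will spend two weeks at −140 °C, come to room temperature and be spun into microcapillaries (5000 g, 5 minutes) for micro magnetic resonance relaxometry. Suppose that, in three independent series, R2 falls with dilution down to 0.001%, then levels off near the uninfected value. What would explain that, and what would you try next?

The parasite signal comes from paramagnetic haemozoin, which is scarce in rings. Saponin releases haemoglobin but leaves membranes and some trapped protein. PBS washes remove most soluble iron, although they can also carry away part of a tiny pellet. Centrifugation then packs debris together with parasites, giving even uninfected samples an R2 above that of buffer.

Freezing and thawing could rupture parasites and oxidise residual haemoglobin to paramagnetic methaemoglobin. However, haemozoin is a robust, insoluble crystal whose iron is already ferric, chemistry is negligible at −140 °C, and no wash follows thawing to remove released pigment. Most haemoglobin has already gone, and the blanks share the same treatment. Storage is therefore unlikely to cause the plateau, particularly given the reproducible trend above it.

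The likeliest explanation is an ordinary detection floor: below about 0.001%, haemozoin adds too little relaxation to stand out from the background. The next step is a finer series between 0.0001% and 0.003%, judged against blank variability, alongside samples with five to ten times more cells, proportionally larger lysis and wash volumes, and the same final volume. A lower limit would show that pigment quantity was limiting, whereas a rising matched blank would call for better debris removal.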